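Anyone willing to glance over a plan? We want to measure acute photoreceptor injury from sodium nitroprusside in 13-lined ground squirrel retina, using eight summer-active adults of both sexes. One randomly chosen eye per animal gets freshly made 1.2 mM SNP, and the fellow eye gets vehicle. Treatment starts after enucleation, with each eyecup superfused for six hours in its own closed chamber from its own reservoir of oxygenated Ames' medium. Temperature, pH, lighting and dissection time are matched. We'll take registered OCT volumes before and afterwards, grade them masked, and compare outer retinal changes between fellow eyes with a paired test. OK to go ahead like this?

Your comparison depends on the fellow eye being a fair stand-in for the treated one. In a living animal, nitroprusside or its products could reach the other side through the circulation, or affect it by lowering blood pressure. Here exposure begins after enucleation, and each eyecup has its own chamber and reservoir, so neither blood nor shared medium can carry nitric oxide or cyanide to the control.

The animals themselves are not interchangeable, especially in a hibernator whose cone structure and metabolism change with torpor. Using only summer-active adults removes that source of variation, and pairing absorbs baseline differences due to sex or age. The retina also varies with location, from the visual streak to the periphery, but registered volumes let each area serve as its own baseline, so regional thickness will not be mistaken for injury.

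Nor is 1.2 mM SNP always the same exposure, since its breakdown depends on light, solution age and the surrounding chemistry. You are making it fresh and matching lighting, pH and temperature in the same medium, which covers those differences. Its effects may involve cyanide and iron as well as nitric oxide, but your question is about injury from SNP, so you do not need to separate them.

Six hours outside the animal may cause some swelling or altered reflectivity by itself. The vehicle eye undergoes the same interval with matched dissection time, so that drift is represented in the comparison, while random allocation and masked grading protect against handling and reading bias. Superfused drug reaches the photoreceptors through the inner retina, but hours are ample for small molecules to diffuse that distance. Eight pairs could miss a subtle effect, though that is a reasonable number for an acute millimolar insult, and the paired test correctly makes the animal the unit of analysis.

Yes, go ahead as written. The design supports the measurement you want, which is the acute outer retinal change attributable to SNP.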